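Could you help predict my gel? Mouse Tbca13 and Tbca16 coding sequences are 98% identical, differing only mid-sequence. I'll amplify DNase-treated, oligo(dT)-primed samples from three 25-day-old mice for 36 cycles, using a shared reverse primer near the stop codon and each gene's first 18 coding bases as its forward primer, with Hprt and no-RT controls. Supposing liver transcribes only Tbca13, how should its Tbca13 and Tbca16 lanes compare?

PCR distinguishes two similar templates only when a primer pairs differently with them, ideally with a mismatch at its 3′ end. Differences lying between the primers are simply copied and have no say in whether amplification happens.

Your two coding sequences differ only in the middle, so their first 18 bases are identical. The two forward primers are therefore the same oligonucleotide, and with a shared reverse primer you would be running the same reaction twice. Both tubes will amplify Tbca13 cDNA.

The liver Tbca13 and Tbca16 lanes should therefore show bands of the same size, roughly 0.3 kb, and about the same intensity in all three mice, even though Tbca16 is silent. Hprt should be positive and the no-RT lanes should be empty if the DNase worked. Those controls would not reveal the problem, because the band in the Tbca16 lane comes from real cDNA of the other gene.

To separate them, redesign the forward primers so that their 3′ ends sit on the mid-sequence differences, or use divergent untranslated sequence if the transcripts have it. Check each pair against cloned templates of both genes at your full 36 cycles, since a single mismatch can leak through. You could also sequence the current product, which should show only Tbca13 bases at the distinguishing positions. With selective primers, liver should give a Tbca13 band and an empty Tbca16 lane.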